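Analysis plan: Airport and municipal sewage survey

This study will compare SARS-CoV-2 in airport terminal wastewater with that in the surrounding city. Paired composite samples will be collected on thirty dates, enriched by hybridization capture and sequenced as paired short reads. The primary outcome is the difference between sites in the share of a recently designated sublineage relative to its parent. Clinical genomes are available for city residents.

Estimation. We will fit haplotypes and derive lineage shares from their sums. Travelers and residents may carry different genomes within one lineage, some bearing a neighbor's mutations. A single barcode per lineage could therefore misassign abundance differently at each site, creating or hiding a contrast. Depth filters and bootstrap intervals would not detect this bias.

WEPP will receive the reads, reference and a complete, labeled global mutation-annotated tree covering the collection period, including ancestral nodes. Capture libraries require no amplicon primer trimming. Bases below Phred 20 and alleles below 0.5% will be masked. Fitted proportions will be assigned to mutually exclusive groups, with aliased descendants included, before paired differences are calculated.

Validation. We will simulate capture reads from known mixtures of real genomes to verify the split under our protocol. City estimates will be compared with clinical proportions, allowing approximately one week's lag.

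Limitations. Where indistinguishable haplotypes cross groups, only their pooled share will be reported. Airport estimates may be less accurate if travelers come from regions that contribute few genomes to the tree.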